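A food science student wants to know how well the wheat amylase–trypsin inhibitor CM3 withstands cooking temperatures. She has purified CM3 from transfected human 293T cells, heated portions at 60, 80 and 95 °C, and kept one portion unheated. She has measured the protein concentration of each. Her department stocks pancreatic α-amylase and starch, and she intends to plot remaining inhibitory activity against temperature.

**Question 1. Her CM3 is a lone recombinant subunit from human cells. Why does that matter?**

The family's name describes material from grain, where CM3 sits in a mixed tetramer. Human-cell CM3 can be inactive against both α-amylase and trypsin, as can the inhibitors 0.19, CM1 and CM3 made in Pichia. Her unheated portion could therefore read zero, leaving no heat loss to measure. Missing partners, tags, glycosylation and folding are all possible causes.

**Question 2. What should she measure, and how?**

She should measure inhibition of α-glucosidase, the best-supported target for CM3 from this host. These starting conditions need validating.

1. Dilute yeast α-glucosidase to about 0.1 U/mL in 100 mM phosphate, pH 6.8, adjusting for linear rates.
2. Hold 50 µL with 50 µL of each CM3 dilution at 37 °C for 10–15 minutes.
3. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside, staying near or below Km, and read at 405 nm for 20 minutes.
4. Subtract enzyme-free slopes and find I = 1 − (rate with CM3 / rate with matched buffer).
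5. Plot 100 × IC50(unheated) / IC50(heated), where IC50 is the concentration giving 50% inhibition. If that level is never reached, plot 100 × I(heated) / I(unheated) at one dose in the roughly proportional range.

**Question 3. What must she check before using up the heated portions?**

Support for this target is thin, so she must see inhibition rise with the dose of unheated CM3. Acarbose should inhibit, and a mock purification should not. Tris, imidazole, glycerol and sugars must be removed or matched. If unheated CM3 does nothing, she should try another α-glucosidase source and examine folding by circular dichroism. Even a successful assay will not tell her whether cooking changes IgE binding or innate immune activity.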